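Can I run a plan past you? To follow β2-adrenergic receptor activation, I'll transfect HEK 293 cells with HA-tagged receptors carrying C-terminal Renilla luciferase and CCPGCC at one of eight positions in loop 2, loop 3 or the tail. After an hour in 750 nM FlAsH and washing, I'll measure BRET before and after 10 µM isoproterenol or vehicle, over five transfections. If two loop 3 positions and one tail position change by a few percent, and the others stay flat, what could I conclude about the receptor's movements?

BRET here depends on the distance and orientation between the C-terminal luciferase and FlAsH at each site. Changes of a few percent are normal for intramolecular sensors and are meaningful when they reproducibly exceed the vehicle response.

One concern is that the insertions disturb folding, trafficking or coupling. Six residues are a small addition, however, and much of loop 3 and the tail is flexible and tolerant of modification. A receptor trapped inside the cell or unable to bind agonist would mostly give a weak or flat response, rather than a false one. This risk therefore bears mainly on the silent positions, particularly in loop 2, which contacts the G protein. Surface HA staining and a cAMP dose-response curve, compared with untransfected cells, would identify impaired constructs.

A second concern is an optical effect of isoproterenol or drift as the substrate decays. Vehicle accounts for drift, and a general optical effect should appear across the constructs, so it poorly explains changes confined to three.

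The reasonable conclusion is that agonist changes the position or orientation of those two loop 3 sites and that tail site relative to the luciferase. This is consistent with activation rearranging the cytoplasmic face, including the outward movement of helix 6, with possible contributions from partner binding. The signals do not give distances or identify which probe moved, since the luciferase itself sits on a mobile tail. Flat positions show no detectable change from that vantage point, and need not be stationary.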